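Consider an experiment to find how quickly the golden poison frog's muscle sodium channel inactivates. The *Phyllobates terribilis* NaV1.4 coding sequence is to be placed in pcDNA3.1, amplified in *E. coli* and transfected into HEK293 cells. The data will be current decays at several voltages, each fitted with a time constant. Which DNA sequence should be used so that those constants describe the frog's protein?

Each trace comes from protein encoded by DNA that bacteria have copied. Here that DNA recombines, so the cells may receive an altered gene. Because most amino acids have several codons, we can change the DNA while preserving the protein. Routine optimization chooses codons for expression, and leaves this gene unstable. Choosing them for maximum difference from the original yields stable, functional clones, although the mechanism is unknown.

Hence, if clones rearrange even in an unstable-DNA strain at 30 °C while a control stays intact, change as many bases as synonymous codons allow. Order without supplier optimization, and record from fully sequenced, scaled-up preparations.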